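Dear student,

Boil bacterial spores and they release dipicolinic acid, which absorbs ultraviolet light. Yet mutants with almost none can read high, because unidentified material absorbs at that wavelength too. A more specific terbium assay exposes the defect.

Likewise, crosslinking in gels of silk and tissue matrix is followed by rising fluorescence. The matrix's own glow drops when the reagents go in, possibly through oxidation, so crosslinking reads low. Both instruments credit the target with something the sample does itself. Now to your plan.

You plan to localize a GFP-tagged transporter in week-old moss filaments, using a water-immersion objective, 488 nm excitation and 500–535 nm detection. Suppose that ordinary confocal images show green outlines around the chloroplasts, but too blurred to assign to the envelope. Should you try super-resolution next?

Your chloroplasts, like the spore extract, may add signal, where the gel's fading subtracts it. In leaf cells their autofluorescence can form green rings, despite chlorophyll's red peak, and higher resolution doesn't remove these. I suspect that moss could give you a false envelope location too.

So try lifetime imaging next. Compare the outline with the chloroplast interior and with unmistakable GFP, such as a labelled plasma membrane. GFP typically lasts 2–3 ns and the background usually less, but measure both in moss. Failing that, unmix spectra using GFP and unlabelled chloroplasts as references. Consider the envelope only once the outline proves to be GFP.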